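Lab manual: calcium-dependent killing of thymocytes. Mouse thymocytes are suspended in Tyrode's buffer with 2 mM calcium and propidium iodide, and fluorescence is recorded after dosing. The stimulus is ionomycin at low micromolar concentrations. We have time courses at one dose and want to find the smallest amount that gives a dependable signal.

The stimulus is ionomycin, which stays dissolved alongside calcium at these doses. Delaying calcium is useful with farnesyl pyrophosphate, which can precipitate in calcium-containing buffer before reaching cells. That loss does not apply here, so proceed normally.

1. Keep cells in complete Tyrode's, because ionomycin works by carrying calcium across membranes.
2. Record a baseline to account for differences between wells.
3. Add a dilution series with matched solvent, so only the dose varies.
4. Choose the lowest dose that reliably exceeds vehicle, since thymocytes also die spontaneously.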